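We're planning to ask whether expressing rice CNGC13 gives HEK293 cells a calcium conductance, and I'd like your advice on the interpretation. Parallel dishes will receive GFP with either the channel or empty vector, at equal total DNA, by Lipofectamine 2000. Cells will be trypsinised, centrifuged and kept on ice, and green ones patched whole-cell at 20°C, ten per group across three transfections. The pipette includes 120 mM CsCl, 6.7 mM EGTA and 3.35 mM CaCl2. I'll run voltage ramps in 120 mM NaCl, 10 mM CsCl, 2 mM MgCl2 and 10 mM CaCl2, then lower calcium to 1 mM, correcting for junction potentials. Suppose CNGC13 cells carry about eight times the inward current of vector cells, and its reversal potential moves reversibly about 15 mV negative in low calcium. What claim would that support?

Consider what your cells go through. They take up lipid and DNA, make GFP, lose surface protein to trypsin, and are spun and chilled. That could leave some leaky, but vector cells experience the same things. Damage would have to be far worse with CNGC13 to give eight times the current, and seal leak would reverse near zero at either calcium concentration.

The cells may also gain calcium on ice, potentially opening their own channels. Within minutes of break-in, however, your half-loaded EGTA holds free calcium at roughly 100 nM, assuming ordinary pH. A chloride current fits poorly too, since removing CaCl2 would move its reversal a few millivolts positive, or not at all if you replace the chloride. Your reversible negative shift is what a calcium-permeable pathway predicts, and it can fall well short of the 29 mV expected for perfect selectivity because sodium and caesium also carry current.

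You could therefore claim that expressing CNGC13 gives HEK293 cells a calcium-permeable cation conductance. Report current density and the reversal shift. CNGC13 itself is the likeliest pore, though proving that would take a pore mutation that alters permeation, and cyclic nucleotide gating remains a separate question.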